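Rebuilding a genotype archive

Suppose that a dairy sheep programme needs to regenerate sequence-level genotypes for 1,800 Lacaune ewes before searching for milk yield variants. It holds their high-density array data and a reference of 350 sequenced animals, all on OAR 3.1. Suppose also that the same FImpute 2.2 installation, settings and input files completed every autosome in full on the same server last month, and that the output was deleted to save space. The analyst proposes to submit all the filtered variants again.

A few megabases of variants that pass ordinary filters can make FImpute abandon a whole chromosome. For high-density sheep data on OAR 3.1, run in version 2.2 without a pedigree, the familiar example is chromosome 10 at 70–74 Mb, and omitting it allows the job to finish. Such an omission is justified only when a segment prevents completion.

In this programme, identical files have already gone through the identical setup from end to end. Nothing in them blocks the run, and cutting a segment would discard variants needlessly. The work therefore follows the usual course.

1. Retrieve the saved array genotypes, reference genotypes, map and control files. Leave the variant list as it stands, including regions with few array markers and many sequence variants. That imbalance is not in itself grounds for deletion.

2. Submit each autosome whole, with the saved settings.

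3. Confirm that each job ends normally and that its output contains all 1,800 ewes and the expected number of variants.

4. Attach local accuracy estimates, as for any imputed data set, since completion says little about the quality of a particular region. If none are on file, divide the 350 sequenced animals into five sets of 70. Mask each set to array density and impute it with the other 280 as the reference.

5. At each variant that the array lacks, compute the correlation between sequenced and imputed genotypes. Average these values within non-overlapping 1-Mb windows, and annotate any window that falls far short of the others. A value of 0.7 serves as a loose benchmark.

6. Carry the annotations into the milk yield analysis, so that signals in weak windows are interpreted with care.

The analyst's proposal is correct, and the rerun should include every filtered variant, with chromosome 10 intact.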